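Evidence that something is present will flatter it whenever its job takes more than being there. Malaria cysts in a mosquito's gut seem to promise an infectious insect. Yet in hot conditions many infections never reach the salivary glands, so you have to examine the glands themselves.

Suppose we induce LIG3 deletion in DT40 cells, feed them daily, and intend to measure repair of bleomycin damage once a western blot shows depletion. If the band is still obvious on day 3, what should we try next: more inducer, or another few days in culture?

Both options assume that what we can see still works, and so may overrate it. The band is our gut cyst, and ligation is our gland dissection. Activity can be nearly gone by days 2 to 3 with the band still there. Waiting would only take us into apoptosis, which starts around day 4. This gap has no established explanation, and other labs' experience is mixed, so find out whether you have it.

Give whole-cell extract 50 ng of cohesive-ended linear plasmid for an hour at 25°C. Although living cells also use LIG1 and LIG4, this reaction mostly reflects LIG3. Depleted extract should be inactive at both 0.5 and 5 µg, and about 5 ng of purified LIG3 should restore joining. If so, measure repair on days 3 and 3.5, band or no band.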